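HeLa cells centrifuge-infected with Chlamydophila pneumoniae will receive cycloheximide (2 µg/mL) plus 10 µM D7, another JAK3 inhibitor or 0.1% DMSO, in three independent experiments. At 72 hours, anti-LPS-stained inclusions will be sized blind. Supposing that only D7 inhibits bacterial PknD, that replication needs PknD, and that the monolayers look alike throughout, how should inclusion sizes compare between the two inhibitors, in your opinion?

Let's ask what inclusion sizing relies on. It works for chlamydiae growing in a healthy monolayer, where each vacuole expands as its bacteria multiply and LPS staining outlines it. C. pneumoniae makes smaller inclusions than C. trachomatis and grows more slowly, but centrifugation, cycloheximide and a 72-hour incubation suit it well. We should have easily measured control inclusions.

We also rely on the host cells staying fit to feed the bacteria. Could three days of D7 damage them enough to shrink the inclusions indirectly? Cycloheximide already suppresses host protein synthesis and division in every well, and chlamydiae thrive under it, so merely slowing the host would not do much. We would need a substantial loss of nutrient or energy supply, which over three days would usually show as rounding, detachment or thinning. Our monolayers look alike throughout. A subtle metabolic effect remains possible, but it is unlikely to rival blocking an enzyme that replication needs. Host JAK3 is a weak explanation too, since it is mainly a blood-cell kinase and the second inhibitor shares that target.

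Next, does size still report replication under the drug? Some stresses produce swollen, non-dividing chlamydiae inside fairly large inclusions, and these still stain for LPS. To erase our difference, though, a few arrested bacteria would have to maintain a vacuole as large as one holding hundreds. We have no particular reason to expect that when the block is present from early in infection.

So we expect clearly smaller inclusions with D7, probably tiny LPS-positive spots if inhibition inside the cell is strong. The other JAK3 inhibitor should give full-sized inclusions resembling those in DMSO. Since entry need not be affected, size should change more than number, although the smallest D7 inclusions may be hard to count.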